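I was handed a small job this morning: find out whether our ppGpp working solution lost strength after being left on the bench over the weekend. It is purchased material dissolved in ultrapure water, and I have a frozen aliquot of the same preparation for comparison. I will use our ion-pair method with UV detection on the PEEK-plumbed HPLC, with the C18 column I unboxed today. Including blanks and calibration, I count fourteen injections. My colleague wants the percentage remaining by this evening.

Normally I would integrate the sharp ppGpp peak and compare areas, and the weakness there is that a split peak can masquerade as lost material. That can happen after 30–50 injections of bacterial extract, apparently as divalent metals build up, although the column may last five times longer or more. For such work I would schedule 50 mM EDTA washes at pH 8.0 and consider anion exchange for ppGpp and pppGpp.

But this column has never seen an extract. I am putting fourteen clean injections through new packing and polymer tubing, so there is no accumulated deposit to remove and no cellular background to hide the peak. Ordinary integration is right.

I will equilibrate until retention is steady, then run a blank and six calibration levels made from the frozen aliquot. Next come three injections of each solution, alternated and identically diluted into the linear range, and a closing blank. The percentage remaining is 100 × bench concentration / frozen concentration. I will report that with the spread between injections, and mention any new peaks suggesting breakdown.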